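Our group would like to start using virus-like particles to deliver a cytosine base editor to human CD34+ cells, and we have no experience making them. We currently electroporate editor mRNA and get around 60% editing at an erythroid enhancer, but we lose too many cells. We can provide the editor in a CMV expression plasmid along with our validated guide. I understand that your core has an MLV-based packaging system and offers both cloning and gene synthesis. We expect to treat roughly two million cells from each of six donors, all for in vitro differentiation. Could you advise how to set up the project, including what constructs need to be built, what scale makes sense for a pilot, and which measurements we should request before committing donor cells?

I'd start with your editor in the published v4 engineered VLP design, which uses MLV packaging, and test it against electroporation in purchased CD34+ cells before touching your six donors. VLPs may improve survival, but matching 60% editing could take optimization.

The main construct to build is MLV Gag fused to your editor through nuclear export signals and a protease-cleavable linker. Your CMV plasmid serves as the cloning template for the editor, but have the Gag segment synthesized with human-optimized codons. The two are translated as one protein, so native Gag codons can limit supply even of an editor that expresses well alone. The benefit for your editor is uncertain, so build a native Gag version too. Keep the editor's nuclear localization signals and UGI domains. You also need your guide in a U6 plasmid, plus unchanged Gag-Pol and VSV-G plasmids. Please send the full editor and guide sequences, and allow roughly three to four weeks for cloning and verification.

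For the pilot, request about ten 10 cm dishes per version, giving 100 ml of supernatant, concentrated 100- to 300-fold and frozen in single-use aliquots. Add a small prep of a proven adenine editor VLP, which separates production problems from problems with your fusion.

Ask for a p30 ELISA for particle yield, a Cas9 western for cleavage and loading relative to p30, and an editing titration in 293Ts by amplicon sequencing, along with sterility, mycoplasma and endotoxin tests. Editing per microliter is the best way to compare batches, although 293Ts will probably overestimate CD34+ potency. Take the more potent version forward.

Next, prestimulate the test cells for 24 hours in SCF, TPO and FLT3L at 100 ng/ml each. Treat 50,000 per well at four threefold-spaced doses, alongside untreated and electroporated controls. Measure live cell recovery at 48 hours, editing, bystanders and indels around day five, and then erythroid differentiation. Judge success by viable edited cells per starting cell.

If editing is good only in 293Ts, try adding the BaEVRless envelope. If it stays low, gentler pulses and dsRNA-depleted, modified mRNA are your fallback. Your full study equals 240 pilot wells, so check that the winning dose is affordable, then make one pooled lot with 30% extra.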